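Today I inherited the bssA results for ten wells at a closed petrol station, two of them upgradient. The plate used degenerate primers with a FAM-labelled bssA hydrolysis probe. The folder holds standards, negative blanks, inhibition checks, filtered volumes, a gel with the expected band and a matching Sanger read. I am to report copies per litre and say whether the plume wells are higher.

These curves arise when polymerase cleaves a probe bound between the primers, freeing its reporter from the quencher. Could unrelated products be raising the counts? That happens with broad primers and SYBR, where any double-stranded DNA glows and a band and Sanger read can conceal a mixture. This plate used a probe, though. A stray product lacking its binding site gives essentially no signal, so I have no reason to hold the report for deep sequencing.

I'll proceed normally. I'll check the standards' linearity and efficiency, review the inhibition results, and convert each Cq using copies = 10^((Cq − intercept)/slope). Then I'll multiply by any dilution factor and by elution volume over template volume, and divide by litres filtered. Anything below the quantification limit gets flagged.

After that I can compare the plume wells with the upgradient pair, showing replicate variation. I'll describe the numbers as copies of the bssA variants this assay detects. Higher values would indicate greater potential for degradation, while a claim of activity would need support such as benzylsuccinates.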